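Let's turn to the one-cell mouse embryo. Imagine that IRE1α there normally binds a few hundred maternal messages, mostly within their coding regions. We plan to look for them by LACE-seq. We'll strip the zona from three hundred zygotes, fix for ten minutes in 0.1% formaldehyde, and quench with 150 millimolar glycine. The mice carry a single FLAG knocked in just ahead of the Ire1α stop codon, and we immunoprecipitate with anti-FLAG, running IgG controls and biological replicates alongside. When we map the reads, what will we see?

The reads will reflect whichever RNA fragments remain attached to the immunoprecipitated protein. IRE1α spans the ER membrane with its kinase and RNase domains in the cytosol, so a C-terminal FLAG is accessible and on the same side as the messages. The protein in a zygote is largely maternal, so the mothers must carry the tagged allele.

The tag lies near the RNase domain and could in principle disturb it. To change the target list, however, eight residues added at the end would have to substantially alter folding, oligomerization or RNA contact. IRE1α generally tolerates small C-terminal tags, and the knock-in avoids overexpression. Since loss of IRE1α is embryonic lethal, healthy, fertile homozygotes would be further reassurance. This is an unlikely source of distortion.

Fixation deserves a closer look. Formaldehyde can modify the lysines in FLAG, but anti-FLAG capture routinely survives tenfold stronger fixation, so 0.1% for ten minutes should leave ample epitope. It also links proteins to one another, and could bring along messages held by neighbouring ribosomes, which would likewise map to coding regions. Such mild fixation followed by nuclease trimming should limit this, although IgG cannot exclude it. Dominance by that route would show up as broad coverage almost entirely on secretory and membrane protein messages. The more likely cost is less precise contact positions than conventional UV crosslinking provides.

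Input is also small, but LACE-seq was designed for this scale and zygotes are rich in RNA. Three hundred should be workable, with weaker targets dropping out.

After ribosomal reads and duplicates are removed, the likeliest result is reproducible enrichment over IgG on up to a few hundred maternal transcripts, with most peaks in coding regions and fewer in the untranslated regions. These can be read as IRE1α-associated messages, while cleavage would require a separate test.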